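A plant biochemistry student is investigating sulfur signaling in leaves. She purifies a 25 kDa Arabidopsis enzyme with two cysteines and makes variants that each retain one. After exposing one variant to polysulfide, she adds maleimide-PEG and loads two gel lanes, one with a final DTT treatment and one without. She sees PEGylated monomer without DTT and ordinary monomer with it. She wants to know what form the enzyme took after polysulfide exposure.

**Question 1. What do her two lanes establish?**

They support sulfur incorporation, because DTT does not remove maleimide-PEG from an ordinary thiol. They leave the enzyme's earlier form open. It might have been a persulfidated monomer, but it might also have been entirely a sulfur-bridged dimer that split during labeling. For now, she can claim only a DTT-reversible adduct compatible with either.

**Question 2. How should she tell these apart?**

Above all, she needs to see the treated enzyme without label. She should prepare wild type, both variants and a cysteine-free enzyme at 20 µM in pH 8 buffer. Separate samples of each receive 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide for 15 minutes at 30 °C.

Each sample is then split three ways, for no label, 1–5 mM maleimide-PEG, or maleimide-PEG followed by excess DTT. She runs these side by side by non-reducing SDS-PAGE, skipping the boiling step. In the no-label lane, crosslinking equals the 50 kDa signal divided by the combined 50 and 25 kDa signals.

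Finally, she measures intact masses with and without iodoacetamide, counting 32 Da for each sulfur and 57 Da for each alkylation, or 89 Da for a trapped persulfide. She must also search around 50 kDa, as dimeric samples can yield monomer peaks in MALDI.

**Question 3. How should she read the possible outcomes?**

A variant that begins as monomer and gains removable PEG probably carries a persulfide or longer chain. One that begins as dimer and ends as PEGylated monomer probably had a labile sulfur bridge. Dimer broken only by DTT fits a disulfide, so the copper control cannot warn her about cleavage. Wild-type monomer that refuses label suggests an internal bridge, with added sulfur but no alkylation indicating a polysulfide link.

Support for the cleavage is limited and its mechanism is unproven, so she should let each variant's own unlabeled lane decide whether the concern applies.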